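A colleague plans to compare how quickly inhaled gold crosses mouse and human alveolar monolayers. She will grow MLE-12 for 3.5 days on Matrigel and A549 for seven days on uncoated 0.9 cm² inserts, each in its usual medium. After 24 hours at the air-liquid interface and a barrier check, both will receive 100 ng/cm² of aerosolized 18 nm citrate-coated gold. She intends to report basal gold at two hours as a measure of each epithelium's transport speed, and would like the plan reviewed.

Cultures exposed to air still carry liquid, and these two carry very different amounts. Grown this way, MLE-12 has about 70 µm and A549 less than 10 µm, which may reflect the protocols as well as the lines. Even after nebulizing adds about 14 µm, the difference is roughly fourfold. Her equal doses will therefore start at unequal concentrations and distances from the cells.

She should expect MLE-12 to pass much less at two hours, although both lines reach about 2% by 24 hours. Depth is the likeliest explanation, but slower uptake could give the same pattern. The plan needs these additions.

1. Measure depth immediately before exposure. Pipette the surface liquid from about ten spare inserts per line and divide volume by area, counting 1 µL/cm² as 10 µm. On her inserts, 6.3 µL means 70 µm. Treat anything below about 10 µm as an upper bound.

2. Collect surface liquid, cells and basal medium separately at 2 and 24 hours. Recover the surface fraction with two rinses of 300 µL of PBS. Check that the fractions total roughly 75–80% of the gold deposited in empty wells. This locates the delayed gold, but cannot distinguish slow arrival from slow uptake.

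3. Compare the depths. If they match, look elsewhere for the cause of a lag. If they differ, top up the shallow culture to match, and measure its two-hour transport with and without the extra liquid. Adding 60 µm takes 5.4 µL per insert. This is the control that matters most.

4. If topping up changes nothing, investigate the cells, their secretions or the Matrigel. If it produces a lag, compare the lines at equal depth and confirm that the gap closes, since this is not yet a proven fix.

She should go ahead with these additions and make no claim about mouse versus human cells until the top-up results are in.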